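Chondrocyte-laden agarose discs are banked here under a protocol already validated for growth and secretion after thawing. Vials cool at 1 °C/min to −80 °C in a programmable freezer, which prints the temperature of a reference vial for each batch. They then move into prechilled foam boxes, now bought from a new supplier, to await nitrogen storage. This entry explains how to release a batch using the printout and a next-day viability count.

These counts come from cells frozen under active temperature control. When foam itself governs freezing, unexpectedly fast cooling can cause injury that appears only days later. Our boxes receive vials already at −80 °C, so routine release applies.

1. Check that the printout matches the programme, because that confirms the validated cycle ran.
2. Confirm that transfer was prompt, because vials warm quickly in room air.
3. Release the batch if next-day viability meets the usual limit. The new boxes played no part in freezing and need no cooling trial.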